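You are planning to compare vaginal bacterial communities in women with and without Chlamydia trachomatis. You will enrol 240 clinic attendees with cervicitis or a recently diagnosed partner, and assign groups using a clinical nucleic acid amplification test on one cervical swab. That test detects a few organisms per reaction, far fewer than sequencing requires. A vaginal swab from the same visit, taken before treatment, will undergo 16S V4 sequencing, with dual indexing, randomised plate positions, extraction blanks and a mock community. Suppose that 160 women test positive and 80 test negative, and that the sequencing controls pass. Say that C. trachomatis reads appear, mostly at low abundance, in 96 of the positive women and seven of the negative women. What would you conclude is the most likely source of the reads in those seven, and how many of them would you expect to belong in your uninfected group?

With two thirds of my samples coming from infected women, stray reads are a real possibility. However, dual indexing makes misassignment rare, and the blanks and mock community show no sign of appreciable transfer. Randomising positions does not prevent leakage between wells, but chlamydial reads are mostly scarce even in the positive samples, so a small leak would usually carry almost none. That could explain an isolated case more easily than seven. Mistaken taxonomy is also unlikely, because Chlamydia's V4 sequence is far from those of ordinary vaginal bacteria.

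Can the less sensitive method really find what the clinical test missed? It can, because a limit of a few organisms applies to what reaches the reaction, and the two methods receive different swabs. A cervical swab can collect few infected cells, while a vaginal swab picks up material shed from both cervix and urethra. Blood, mucus or speculum lubricant can also inhibit amplification, although an internal control, if present, should flag that. Sampling is the more ordinary explanation, and these women all have symptoms, signs or exposure that make infection plausible even after one negative result.

The numbers allow a rough check. Sequencing detects 96 of 160 known positives, or 60%. If it detects missed infections equally well, seven detections imply about twelve among the negatives. The cervical swab would then have found 160 of 172 infections, or 93%, which is entirely credible for a single specimen. Missed infections may have lower loads, so this is approximate, but I need no unusual test failure to explain the finding.

DNA recently deposited by a partner could give reads without established infection, and I cannot classify any individual from these data. Still, discarding all seven results as noise would probably leave infected women among my controls and blur the community comparison.

My reading, with moderate confidence, is that most are real infections missed by cervical sampling, and that only zero to two belong in the uninfected group. Since sequencing will miss others, I would test all 80 negative women's vaginal extracts by targeted amplification before finalising the groups.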